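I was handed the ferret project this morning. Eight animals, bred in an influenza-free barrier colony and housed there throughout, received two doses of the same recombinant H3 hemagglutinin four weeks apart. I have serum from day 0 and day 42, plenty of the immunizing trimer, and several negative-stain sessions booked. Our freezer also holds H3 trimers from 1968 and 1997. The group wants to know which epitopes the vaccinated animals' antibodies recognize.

My first decision is whether those older trimers belong in the experiment. They would if the animals had memory of a related strain. A vaccine can recall such B cells through avidity, even when their Fabs bind it too weakly to survive size exclusion. The boosted site may then show only on an antigen resembling the priming strain, and I would need both bleeds on each antigen to find it.

These ferrets, however, have spent their lives free of influenza, and both doses contained the same protein. The antigen that primed them is the one I will image. There is no earlier strain for their antibodies to prefer, so I will use the immunizing trimer alone.

1. I will purify IgG from both bleeds of each animal and digest it with papain.

2. I will incubate about 500 µg of each Fab/Fc digest with 10 µg of trimer for 16–20 hours at room temperature. Day 0 serves as my background control.

3. I will isolate the complexes by size exclusion and stain promptly at about 20 µg/mL. The delay must be the same for every sample, because complexes are gradually lost once free Fab is removed.

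4. I will collect 100,000–400,000 particles per complex, estimate occupancy from side views, and separate neighboring epitopes by three-dimensional classification.

5. I will list, for each ferret, the sites that appeared between day 0 and day 42.

In the write-up, I won't treat particle counts as titers, since they reflect affinity as well as abundance. Scarce or weak antibodies can escape any such map, so I will describe empty sites as undetected.

Adding the 1968 and 1997 proteins would triple the imaging to answer a question about cross-reactivity that nobody has asked. They can stay in the freezer, and I will start the IgG purification tomorrow.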